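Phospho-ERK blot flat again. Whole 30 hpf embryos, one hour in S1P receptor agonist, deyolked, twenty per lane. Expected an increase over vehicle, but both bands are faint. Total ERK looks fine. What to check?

With both phospho bands faint and total ERK fine, I'd suspect phosphate loss or weak detection first, since 30 hpf embryos should have clear basal phospho-ERK.

1. Deyolking may be costing the signal. I'd keep it brief and ice-cold, with fresh phosphatase inhibitors throughout (1 mM activated orthovanadate and 10 mM sodium fluoride), then immediately heat in SDS sample buffer at 95°C for five minutes.
2. Detection may be weak. I'd use fresh primary at about 1:1,000 in 5% BSA/TBST overnight at 4°C, and probe for phospho-ERK before total.
3. One hour may miss the peak, since these responses often fade within minutes. I'd sample dechorionated embryos at 5, 15, 30 and 60 minutes, with identically handled vehicle controls.
4. The response may be too local for whole embryos, where FGF-driven ERK activity can swamp it.

The quickest test is one gel comparing deyolked embryos with five directly lysed intact ones, alongside serum-stimulated cell lysate and MEK-inhibited embryos to confirm the band. Faint cell lysate points to detection, while a better phospho-to-total ratio in intact embryos points to deyolking.

If basal signal returns but the time course stays flat, I'd try a higher tolerated dose and whole-mount phospho-ERK staining of the target tissue, and check that the agonist works on the zebrafish receptor.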